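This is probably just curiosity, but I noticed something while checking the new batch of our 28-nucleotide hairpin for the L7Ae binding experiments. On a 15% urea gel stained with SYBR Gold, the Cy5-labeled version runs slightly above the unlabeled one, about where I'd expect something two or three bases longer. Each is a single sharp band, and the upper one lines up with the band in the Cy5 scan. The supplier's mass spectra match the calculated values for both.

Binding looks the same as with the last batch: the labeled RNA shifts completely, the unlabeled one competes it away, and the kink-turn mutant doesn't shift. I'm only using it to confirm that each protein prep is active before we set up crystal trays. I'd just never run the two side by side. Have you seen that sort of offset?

That offset is normal for a Cy5-labeled RNA of this size. The dye and its linker add roughly the mass of two nucleotides, and standard Cy5 also carries a positive charge, so the labeled strand has more drag without a matching increase in negative charge. On a 28-mer, a 15% urea gel resolves that easily. The exact spacing depends on the dye variant and linker, so it could differ a little if you change suppliers.

Your checks already cover what matters. The masses are right, each RNA gives one sharp band, and the upper band carries the dye. Having no SYBR Gold band at the unlabeled position in the Cy5 lane also tells you that there is little unlabeled material in it. With the complete shift, competition and kink-turn mutant all behaving as before, the batch is fine for checking your L7Ae preps.

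Keep the gel image as a reference for the next batch, and go ahead with your trays.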